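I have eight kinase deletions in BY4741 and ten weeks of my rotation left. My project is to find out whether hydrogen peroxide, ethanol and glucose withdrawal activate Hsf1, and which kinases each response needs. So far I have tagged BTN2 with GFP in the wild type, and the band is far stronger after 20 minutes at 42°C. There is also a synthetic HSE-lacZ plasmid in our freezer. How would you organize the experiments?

The customary route would be to screen with Btn2-GFP and believe only what lacZ confirms, but that can eliminate real responses at each stage. Tagged Btn2, like Hsp26, may report glucose withdrawal and overlook peroxide. HSE-lacZ may report peroxide and then fail to confirm withdrawal. Your strong heat band cannot reveal either gap.

Spend the first weeks making wild-type lacZ and Hsp26-GFP strains and trying all three reporters with all three stresses. Published experience is inconsistent, so this is your check on whether the split applies to BY4741.

At OD600 0.2-0.8, sample several doses and times, including 3 mM peroxide for 30 minutes and some hours in 0.05% versus 2% glucose. Assume nothing about ethanol. Normalize blots to actin and enzyme activity to protein, then take the ratio to a mock that was also transferred.

Pursue every stress that repeatably induces any reporter, and test Hsf1 dependence by mutating that promoter's heat shock elements. Finally, score the kinase mutants with each stress's responsive reporter, using another stress to show that it remains functional.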